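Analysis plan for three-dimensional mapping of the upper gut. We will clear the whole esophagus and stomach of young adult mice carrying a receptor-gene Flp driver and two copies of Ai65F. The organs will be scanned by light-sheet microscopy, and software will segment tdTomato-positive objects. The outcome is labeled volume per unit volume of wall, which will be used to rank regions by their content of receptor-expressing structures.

Total red volume cannot serve as the outcome, because Ai65F produces tdTomato in many esophageal and gastric blood vessels without Flp. This appears consistently in images, but its amount has not been measured, so there is no standard correction. Segmentation would count those vessels and could rank a region highly for its blood supply.

We will process homozygous Ai65F mice lacking Flp alongside the experimental animals, with identical clearing, laser power, exposure and segmentation thresholds. Wild-type organs will show the autofluorescence. Objects will be classed by anatomy, and only classes absent from reporter-only organs will be assigned to the driver.

Because a cross can report well in one tissue and miss most target cells in another, sections from each organ will undergo in situ hybridization, with red and dark cells both scored. A region will be ranked only if most red cells contain the transcript and few transcript-positive cells are dark.

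Vessels labeled only with Flp will be followed up as driver-dependent. Vessels labeled in both genotypes will be excluded unless hybridization detects the receptor transcript in them.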